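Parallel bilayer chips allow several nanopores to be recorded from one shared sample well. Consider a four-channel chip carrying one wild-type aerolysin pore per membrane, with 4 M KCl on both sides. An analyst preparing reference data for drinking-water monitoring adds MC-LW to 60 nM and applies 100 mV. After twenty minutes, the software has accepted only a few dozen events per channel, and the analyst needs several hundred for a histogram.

Most people would add more standard, expecting more events. However, aerolysin captures MC-LW readily and releases it slowly, so a low count can mean that the pores are already occupied. Extra analyte promotes blockades that have two levels and often fail to clear, and a shared well exposes every channel to the same excess. Inspect the unprocessed currents, reduce MC-LW to 25 nM or below, and raise the potential to about 160 mV to shorten its stay. Once each blockade shows a single level and returns to baseline, build the histogram by extending the acquisition.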